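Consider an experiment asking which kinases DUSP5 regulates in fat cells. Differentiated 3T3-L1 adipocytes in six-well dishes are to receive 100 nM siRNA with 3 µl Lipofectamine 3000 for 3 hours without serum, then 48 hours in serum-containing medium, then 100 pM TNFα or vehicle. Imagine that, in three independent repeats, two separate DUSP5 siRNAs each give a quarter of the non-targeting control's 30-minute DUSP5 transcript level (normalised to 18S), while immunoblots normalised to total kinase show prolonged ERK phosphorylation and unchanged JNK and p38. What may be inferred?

We may infer that DUSP5 normally limits the duration of ERK phosphorylation after TNFα in these adipocytes, with no detectable effect on JNK or p38 under these conditions.

Differentiated 3T3-L1 cells are difficult to transfect with lipid reagents, so delivery is a natural first question. Here, however, the transcript falls by 75%, measured during stimulation, when DUSP5 is induced. Poor delivery would have left it near the control level and tended to hide any effect on the kinases. The knockdown was evidently sufficient to alter ERK, which also makes the unchanged JNK and p38 in the same cells informative.

Two separate siRNAs are unlikely to share an off-target effect, and the non-targeting control experiences the same lipid exposure and serum withdrawal. Normalising to total kinase shows that the change is in phosphorylation rather than ERK abundance, and it holds across three independent repeats. The pattern fits DUSP5 acting as an inducible, ERK-selective phosphatase that helps switch the signal off.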